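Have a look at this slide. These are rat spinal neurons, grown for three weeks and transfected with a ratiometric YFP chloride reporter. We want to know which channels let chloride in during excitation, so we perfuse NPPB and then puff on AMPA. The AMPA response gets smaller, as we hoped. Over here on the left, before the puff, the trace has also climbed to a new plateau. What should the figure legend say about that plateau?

Many of you will say acidification, because shutting a door shouldn't let more chloride in. But the cell has several doors, and voltage sets the push through all of them. If your drug depolarizes the neuron by just ten millivolts, the level that chloride drifts toward goes up by about half.

So do two experiments before writing that legend. First, swap most of the bath chloride for gluconate, leaving about eight millimolar, and add the drug again. Is the plateau gone? That argues for real entry. Is it still there? Now suspect pH or optics. Run a pH dye as well, because the swap can disturb pH too.

Second, go into current clamp and watch what the drug alone does to voltage. Use gramicidin, and find the chloride reversal potential while you're there. Chloride only flows in passively when the cell sits positive to that value, which young neurons may not.

I should tell you that this explanation rests on little direct evidence. You can challenge it yourselves: clamp the voltage, and see whether the plateau still appears.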